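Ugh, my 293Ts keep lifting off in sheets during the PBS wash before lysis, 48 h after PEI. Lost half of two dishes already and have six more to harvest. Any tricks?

For the remaining six, skip washing on the dish and wash the cells in a tube. 293Ts barely hold on when confluent and two days past PEI, and the sheets are usually perfectly good cells.

- Put the dishes on ice. If the layer is intact, gently remove the medium, add cold PBS (about 5 mL per 10 cm dish) and pipette or scrape the cells off. If it is already lifting, collect the cells in their medium.
- Spin at 300 to 500 g for 3 to 5 minutes at 4 °C.
- Resuspend gently in 1 mL of cold PBS, transfer to a microfuge tube and spin again. Add another wash if you collected in medium, since serum inflates the protein assay and distorts the gel around 66 kDa.
- Remove all the PBS and lyse in your usual volume, typically 0.5 to 1 mL per 10 cm dish, or snap freeze the pellets.

If you're measuring something fast, such as phosphorylation after stimulation, skip the wash altogether. Aspirate, tilt the dish for a few seconds, remove the last drops and add lysis buffer directly. Normalize to a cellular loading control, because some serum will carry over.

The two damaged dishes are probably still fine for a Western or IP. Spin down the washes if you still have them, or use half the lysis volume to keep the concentration up. I'd leave them out of any close quantitative comparison.

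Next time, transfect at about 60% confluence so they aren't overgrown at harvest. If you need to wash on the dish, use room temperature PBS with calcium and magnesium, run slowly down the wall. Coating with 50 to 100 µg/mL poly-D-lysine for an hour, then rinsing well, also helps a lot. If the cells look rounded before you touch them, suspect toxicity from the PEI or your construct, and use less of the transfection mix or change the medium the next morning.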